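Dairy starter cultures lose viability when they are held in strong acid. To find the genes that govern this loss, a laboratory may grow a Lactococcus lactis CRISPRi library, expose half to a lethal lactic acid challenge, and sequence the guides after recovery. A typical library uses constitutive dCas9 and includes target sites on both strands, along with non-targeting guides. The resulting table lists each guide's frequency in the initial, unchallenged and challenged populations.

It is customary to discard template-strand guides as inactive, or to add them to the controls. The first practice hides hits, and the second distorts the null. These guides cause mild knockdown, which matters for highly dosage-sensitive genes such as those encoding the ribosome. Since the strong coding-strand guides for the same genes disappear during ordinary growth, the mild guides supply the only measurable alleles.

Begin by labeling every guide by strand and calculating log2(challenged/unchallenged). Use coding-strand guides wherever at least two retain adequate unchallenged counts. For essential genes without them, average the template-strand guides and report the result as a partial loss of function. Standardize against non-targeting guides with Z = (gene mean − null mean)/null standard deviation. Then plot template-strand guides by functional class, because the inactive majority can conceal a shared ribosomal shift.

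Reduced translation is predicted to favor survival. Direct evidence is limited to antibiotics in one species, however, so the effect under acid must be measured. Confirm it with viable counts of inducible knockdowns, as slow growth alone can cause apparent enrichment.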